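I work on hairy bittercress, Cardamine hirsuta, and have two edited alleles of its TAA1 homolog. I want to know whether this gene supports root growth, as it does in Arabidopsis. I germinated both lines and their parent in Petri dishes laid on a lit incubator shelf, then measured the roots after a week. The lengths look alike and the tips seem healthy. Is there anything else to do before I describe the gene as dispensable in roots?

Regrow the lines on vertical plates, with three days of darkness followed by four days of continuous light, before drawing that conclusion.

Even the Arabidopsis taa1 mutant, wei8, has about normal root length in conditions like yours. Starting it in darkness and then moving it to light shortens its roots on flat dishes. Standing the dishes upright during that schedule makes the defect far plainer, because the roots lose direction and their meristems degenerate. Nobody knows why, but your present setup could miss a real auxin shortage.

1. Pour MS plates with 1% sucrose and about 1% agar. On each replicate, sow a row containing your parent line, both alleles, Arabidopsis wild type and wei8.
2. Stratify for three days at 4°C and give two hours of light. Adjust this if your bittercress needs more to germinate evenly.
3. Stand the plates on edge at about 22°C for the three dark days, and keep them on edge for the four light days.
4. Photograph the roots before touching them. Measure length, and calculate the vertical growth index as the downward distance from base to tip divided by length. Values fall below one as roots wander.
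5. Stain the tips with propidium iodide and use a confocal microscope to record meristem size and the fraction that have degenerated.

Read the Arabidopsis pair first. Wild type should point down with orderly tips, and wei8 should be obviously abnormal. Otherwise, try both orientations with different light schedules and keep whichever separates that pair best.

The evidence comes mostly from pictures of one Arabidopsis mutant in one laboratory, so bittercress may behave differently. If a defect appears, confirm it by rescue or auxin measurement. If none does, report normal roots under the stated orientation and lighting, leaving other tissues and stages open.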